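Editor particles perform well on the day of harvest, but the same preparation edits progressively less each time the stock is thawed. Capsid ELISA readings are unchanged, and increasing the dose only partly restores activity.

This is most likely freeze-thaw damage. Freezing disrupts the envelope and its fusion protein and can inactivate the editor RNP, while the capsid ELISA counts live and dead particles alike. Extra volume adds mostly damaged particles, so it may never fully compensate.

Divide the next preparation into single-use aliquots on harvest day. Use PBS with 5 to 10% sucrose or trehalose, since plain PBS turns acidic as it freezes, and put at least 20 µl in each low-binding tube. Snap freeze and store at −80 °C. Thaw quickly, move to ice as the last crystal melts, and mix without vortexing.

The other possibilities are decay with storage time, including hours spent thawed, and aggregation. To separate them, take aliquots of one batch through one, two and four thaws, then titrate them together at nonsaturating doses. Test an untouched aliquot a few weeks later. Loss that follows cycle number confirms thaw damage, whereas loss in the untouched tube points to the buffer or freezer. If a brief low-speed spin removes much of the capsid signal, the particles are clumping and should be stored more dilute.

If even one freeze costs too much, keep the particles at 4 °C and use them within a few days. Otherwise, set doses from the editing activity of a once-thawed aliquot, and retire the current stock from quantitative work.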